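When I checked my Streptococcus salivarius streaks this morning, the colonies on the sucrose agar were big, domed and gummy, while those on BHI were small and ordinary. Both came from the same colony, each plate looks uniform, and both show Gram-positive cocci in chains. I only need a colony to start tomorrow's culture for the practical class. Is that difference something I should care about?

No, that's just what Streptococcus salivarius should do. It uses extracellular enzymes to turn sucrose into polysaccharide, largely levan, which makes the colonies big, domed and gummy. BHI has a little glucose but no added sucrose, so the same organism stays small and ordinary. With one parent colony, uniform plates and matching Gram stains, nothing here suggests contamination.

For tomorrow's culture:

- Pick a well-isolated colony from the BHI plate, because it will lift and disperse more easily than a gummy one.
- Inoculate 5 to 10 mL of BHI broth and grow it overnight at 37°C without shaking, in 5% CO₂ if convenient.
- Mix before dispensing, since the chains tend to settle and some sediment is normal.

Seal the sucrose plate and keep it in the fridge with the BHI one. Side by side, they'd give the class a nice demonstration of what oral streptococci do with sugar.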